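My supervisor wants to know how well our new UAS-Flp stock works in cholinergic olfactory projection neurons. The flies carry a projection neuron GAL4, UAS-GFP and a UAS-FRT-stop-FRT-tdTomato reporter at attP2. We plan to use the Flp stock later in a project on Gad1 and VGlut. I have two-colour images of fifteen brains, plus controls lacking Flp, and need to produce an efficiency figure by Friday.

The mention of Gad1 and VGlut makes me pause. Reporters inserted in those genes can remain dark in cholinergic neurons even with GAL4 and Flp, possibly because the cell shuts down the whole locus. Red counts could then badly understate recombination.

However, the reporter in these images sits at attP2, a well-characterised permissive landing site. Neither transmitter gene hosts it, so the neurons' transmitter identity gives me no reason to distrust the signal. I will do the standard analysis.

I will set a tdTomato cutoff from the controls lacking Flp, pick out projection neuron cell bodies by GFP, and score each for red. Efficiency per brain is the double-positive count divided by the GFP-positive count. I will give the mean and spread across the fifteen brains, noting that it counts only cells with detectable reporter.

If many cells are dark, incomplete excision is the sensible first reading. No broad-driver cross is needed, and Friday's figure can go ahead as the efficiency for this reporter in these neurons.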